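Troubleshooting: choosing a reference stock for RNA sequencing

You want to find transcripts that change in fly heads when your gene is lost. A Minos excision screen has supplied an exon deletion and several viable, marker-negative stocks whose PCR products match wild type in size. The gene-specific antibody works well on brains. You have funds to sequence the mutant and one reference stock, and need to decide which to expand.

Stain every prospective reference stock before choosing, with wild-type and null brains alongside. Complete excision and intact exons do not guarantee protein, because small or distant lesions escape PCR sizing. A deficient reference would hide the expression changes you want. Choose a stock with normal staining and phenotype. Keep any with reduced signal, test complementation over a deficiency, and then sequence the whole locus, including introns, against the parental chromosome. How often this happens is unknown, since the evidence is one allele, but staining will check your own stocks.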